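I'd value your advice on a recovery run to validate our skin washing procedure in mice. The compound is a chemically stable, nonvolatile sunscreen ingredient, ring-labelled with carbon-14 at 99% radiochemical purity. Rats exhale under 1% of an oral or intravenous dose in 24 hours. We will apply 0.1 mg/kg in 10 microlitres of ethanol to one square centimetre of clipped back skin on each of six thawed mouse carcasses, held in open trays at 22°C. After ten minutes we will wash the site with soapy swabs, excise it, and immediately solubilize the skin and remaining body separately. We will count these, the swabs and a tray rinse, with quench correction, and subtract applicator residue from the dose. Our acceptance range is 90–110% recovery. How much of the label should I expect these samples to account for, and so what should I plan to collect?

For label to go missing, it must either leave the things you collect or escape being counted within them. Loss to the air has very little opportunity here. The ethanol will evaporate, but the compound is stable and nonvolatile, and it sits for only ten minutes at 22°C. Even if the entire radiochemical impurity evaporated, you would lose 1%. The rat figures concern another species and other routes, so they are only supporting evidence. More decisively, carcasses do not breathe, and residual enzymes or microbes will convert a negligible amount of ring carbon to carbon dioxide in that time.

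The dose is small, about 2.5 micrograms for a 25 gram mouse, so sticking to surfaces could matter. However, you subtract what stays on the applicator, and your tray rinse catches runoff. Anything that spreads into surrounding fur or passes through the skin is counted with the body. Freezing and thawing may weaken the skin barrier, but that would move label from the swabs into the tissue without changing the total. It limits how closely the washed-off fraction predicts that in living mice.

Is there enough activity to count? Assuming a molecular weight near 250, each dose is about ten nanomoles, which gives over 200,000 disintegrations per minute even at a modest ten millicuries per millimole. That is ample, particularly as most should be in the swabs and the small piece of skin. Soap and digested tissue reduce counting efficiency, which your quench correction handles. Ordinary pipetting, swab extraction and transfer errors remain, and measuring those is the purpose of the run.

I would expect roughly 95 to 100% recovery, with individual carcasses scattering a few points either side, and I am fairly confident that the mean will meet your acceptance range. Collect the swabs, excised skin, remaining body and tray rinse as planned. Open trays are adequate, and you need no vapour or carbon dioxide traps.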